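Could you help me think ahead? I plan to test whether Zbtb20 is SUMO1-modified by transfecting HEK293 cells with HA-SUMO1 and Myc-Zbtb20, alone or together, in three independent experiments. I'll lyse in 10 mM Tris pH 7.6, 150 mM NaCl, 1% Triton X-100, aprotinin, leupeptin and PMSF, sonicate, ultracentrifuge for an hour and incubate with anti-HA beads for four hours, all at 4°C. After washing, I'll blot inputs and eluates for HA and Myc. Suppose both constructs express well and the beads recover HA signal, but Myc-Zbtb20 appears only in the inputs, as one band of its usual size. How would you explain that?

If SUMO1-modified Zbtb20 survived to the end of your procedure, you would expect a Myc-reactive band in the co-transfected eluate, running roughly 15–20 kDa above the usual position. Its absence means either that little conjugate formed or that it was lost after lysis.

Your buffer makes loss a serious possibility. SUMO is removed by SENPs, which are cysteine proteases that remain active in Triton lysates. Aprotinin and PMSF mainly target serine proteases, and leupeptin does not effectively inhibit SENPs. Would the cold be enough? It slows them, but they can strip many substrates within minutes to an hour, and you are giving them at least five hours. Usually only a few percent of a transcription factor is modified to begin with. Once cleaved, Zbtb20 would run at its normal size and fail to bind the beads, in all three experiments alike.

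Recovering HA signal does not exclude this, because the beads also capture free HA-SUMO1 and unusually resistant conjugates such as modified RanGAP1, at about 90 kDa.

Add about 20 mM fresh N-ethylmaleimide to the lysis and wash buffers. Better still, lyse in 1% SDS with N-ethylmaleimide, heat, and dilute tenfold into Triton buffer before adding the beads. This inactivates SENPs, releases chromatin-bound protein and disrupts noncovalent associations. Run your original buffer alongside, and check that the protected samples retain a high-molecular-weight HA smear. Then look for a shifted Myc band that requires both constructs, and confirm it by precipitating Myc and blotting for HA.

I would explain your result as an uninformative negative: any SUMO1 on Zbtb20 would probably have been removed during processing, so the protein may well be modified in cells, and you need to block the SENPs to find out.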